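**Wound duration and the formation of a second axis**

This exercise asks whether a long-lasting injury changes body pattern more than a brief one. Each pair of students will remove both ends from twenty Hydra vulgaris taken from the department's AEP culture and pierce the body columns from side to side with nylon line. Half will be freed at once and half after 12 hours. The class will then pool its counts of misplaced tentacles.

The culture is AEP, and that defeats the comparison. AEP makes no ectopic oral structures even after 12 hours on the line, so the class would wrongly infer that duration is irrelevant. Its Wnt genes are still induced, which makes early expression useless for choosing animals. Strains Basel and 105 do make these structures, and any untried stock should first be tested alongside Basel. For this exercise, supply Basel, in which a brief puncture yields fewer ectopic tentacles than a prolonged one. Perform the surgery as described and score both groups on day four.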